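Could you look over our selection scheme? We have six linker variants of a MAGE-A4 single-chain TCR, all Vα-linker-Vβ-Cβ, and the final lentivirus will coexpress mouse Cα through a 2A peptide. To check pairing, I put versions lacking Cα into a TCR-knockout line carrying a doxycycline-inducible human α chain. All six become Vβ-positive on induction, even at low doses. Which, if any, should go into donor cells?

Keep all six until you have repeated the induction with full-length β and Cα available. At any dose, your α currently has only the scTCR to join, so rescue is expected even for a good design.

Install a constitutive, nonparental β from a different Vβ family. For each Cα-free variant, divide its induced Vβ fluorescence by that of its Cα-containing version in α-free cells, subtracting scTCR-only background from both. Lower is better, although no threshold is validated, so run replicates. Then confirm that the complete vector retains strong multimer binding after induction, with and without β. Cover several human α chains, including the parental one.

Also give each variant a CDR3α point mutation that abolishes binding while sparing expression with Cα. Any binding regained on inducing parental α reveals actual Vα replacement, as opposed to use of that chain's constant domain.

Take forward those regaining least under competition. Experience with this test is slight, so recheck the mutants in donor cells with parental α, against a Cα background control.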